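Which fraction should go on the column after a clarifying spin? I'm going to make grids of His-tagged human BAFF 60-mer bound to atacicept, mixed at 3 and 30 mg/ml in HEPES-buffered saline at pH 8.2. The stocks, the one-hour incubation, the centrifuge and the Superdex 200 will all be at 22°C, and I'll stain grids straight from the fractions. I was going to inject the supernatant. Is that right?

Yes, inject the supernatant. Concentrated BAFF 60-mer and excess atacicept precipitate when they are put on ice, and a cold spin then carries the complex into the pellet, which has to be redissolved at room temperature. Your mixture is at 22°C from mixing through to staining, so it never meets that trigger and the complex stays in solution. Give it the ordinary clarifying spin, load the liquid, and collect the early peak ahead of free atacicept for your grids.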